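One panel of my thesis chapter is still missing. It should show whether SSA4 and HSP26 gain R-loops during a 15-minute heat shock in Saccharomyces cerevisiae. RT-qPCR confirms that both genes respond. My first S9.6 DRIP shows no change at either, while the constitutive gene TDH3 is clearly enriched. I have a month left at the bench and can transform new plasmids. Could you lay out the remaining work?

Writing "no R-loops" now could mistake loss during extraction for absence in the cell. Acutely induced hybrids may be too unstable for DRIP, and TDH3 proves only that its own hybrids survived. Spend the month on R-ChIP, crosslinking tagged RNase H1 to its sites in intact cells.

1. Introduce tet-off FLAG-tagged yeast RNase H1 or empty vector. Keep both strains in 5 µg/mL doxycycline until 16 hours before harvest.
2. At 25 °C and OD600 0.5, split each culture. Leave one half unshifted. Give the other an equal volume of 49 °C medium and 15 minutes at 37 °C.
3. Above all, fix before spinning. Treat 20 OD units at culture temperature with 1% formaldehyde and 100 mM potassium phosphate, pH 7.5, for 10 minutes. Add glycine to 0.27 M, wash cold and freeze.
4. Bead-beat in 1 mL of 50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton and 0.1% deoxycholate with protease inhibitors. Sonicate, spin five minutes at 2,500 × g and reserve 2% of the supernatant.
5. Rotate the rest with 25 µL anti-FLAG agarose overnight at 4 °C.
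6. Give two washes each in lysis buffer, that buffer plus 360 mM NaCl, and 250 mM LiCl ChIP buffer, then one in TE.
7. Elute in TE with 1% SDS at 65 °C for 10 minutes. Incubate with proteinase K and 250 mM NaCl for an hour at 42 °C and 30 minutes at 65 °C, then purify.
8. Amplify gene-body and intergenic sites. Calculate approximate percent input as 2 × 2^(Ct_input − Ct_IP), without normalizing to TDH3, which heat may affect.

A positive signal rises with heat and exceeds both intergenic DNA and the heated empty vector, which reveals background from heavy transcription. Describe it as indirect evidence, noting that the active enzyme can remove some hybrids. The advantage over DRIP is not established across genes, so show both assays in your panel.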